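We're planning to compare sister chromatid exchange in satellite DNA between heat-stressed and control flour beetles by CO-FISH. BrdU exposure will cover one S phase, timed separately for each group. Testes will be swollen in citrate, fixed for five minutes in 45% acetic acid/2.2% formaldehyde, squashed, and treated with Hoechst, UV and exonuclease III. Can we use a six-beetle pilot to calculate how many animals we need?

Most people would ask whether heat changes the cell cycle and hence the labeling, but your separate timing covers that. I'd look at the aggressive chemistry that your target meets before you read it. Conditions chosen for one purpose can attack other susceptible bonds, yielding products that look like real findings. Enzymologists meet this when iron, added to support an enzyme, leaves them with a rearranged product of the expected mass, probably by cleaving a fragile oxygen–oxygen bond.

Your vulnerable molecule is the DNA strand that ought to survive. If acid breaks it, exonuclease III could digest it and uncover its partner. Signal on the wrong sister could mimic exchanges or conceal real ones, so your calculation would start from a false baseline. More beetles wouldn't remove that bias.

In Drosophila testes, 45% acetic acid can give BrdU-independent signal within minutes, probably by this route. I'd suspect it in beetles and settle the matter before the pilot. Fix for 4–5 minutes in 13% acetic acid/4% formaldehyde, and take unlabeled testes through every step. They should show essentially nothing. Since 13% is a working value from flies, try less acid if signal persists, checking that spreads remain readable. Then run the pilot with that fixative and calculate your numbers from it.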